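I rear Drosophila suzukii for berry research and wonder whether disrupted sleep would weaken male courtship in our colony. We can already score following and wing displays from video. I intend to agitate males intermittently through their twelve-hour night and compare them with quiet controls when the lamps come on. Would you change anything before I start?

Add a longer treatment. Melanogaster males court roughly normally after night-only shaking, less when those twelve hours start four hours later, and far less after sixteen hours. Suzukii may differ, so pilot shaking from lights-off until four hours after lights-on, at 15 seconds per minute. Give other males 30 seconds per minute during just the final eight hours, which equalizes total agitation and stopping time. Test both beside quiet controls thirty minutes later. Markedly weaker courtship after the long treatment would favor sustained sleep loss over mechanical stress as the explanation.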